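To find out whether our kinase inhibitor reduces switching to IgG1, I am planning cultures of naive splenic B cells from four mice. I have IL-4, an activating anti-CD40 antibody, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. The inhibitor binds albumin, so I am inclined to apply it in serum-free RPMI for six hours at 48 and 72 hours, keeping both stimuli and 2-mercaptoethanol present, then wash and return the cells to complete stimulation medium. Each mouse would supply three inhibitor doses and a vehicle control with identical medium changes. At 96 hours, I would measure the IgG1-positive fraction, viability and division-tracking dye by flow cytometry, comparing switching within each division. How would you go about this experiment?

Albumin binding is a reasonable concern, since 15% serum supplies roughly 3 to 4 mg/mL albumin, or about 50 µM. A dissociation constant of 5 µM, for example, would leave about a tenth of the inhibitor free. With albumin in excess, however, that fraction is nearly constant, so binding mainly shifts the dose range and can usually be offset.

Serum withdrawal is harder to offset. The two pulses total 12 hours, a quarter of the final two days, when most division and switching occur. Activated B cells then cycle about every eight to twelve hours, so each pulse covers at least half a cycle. The relevant question is whether the signals for IgG1 switching disappear during those hours. Its main drivers, IL-4 and anti-CD40, stay in the medium and also promote survival. RPMI continues to provide nutrients, 2-mercaptoethanol remains present, and serum returns after only six hours. Some slowing is conceivable, but nothing here suggests a large loss of IgG1 cells.

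The design can also absorb a small effect. Vehicle cultures undergo the same withdrawals and washes, so each dose is judged against an equally handled baseline from the same mouse. Comparing within divisions separates reduced switching from slower proliferation, and the viability stain helps identify a toxic dose. Dosing in serum would instead require allowing for a binding strength that has only been guessed, with little gained in return.

The experiment should proceed as described, with both serum-free pulses, three doses and matched vehicle, analysed as four paired replicates at 96 hours. It is very likely to provide a fair test of whether this treatment reduces switching to IgG1.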